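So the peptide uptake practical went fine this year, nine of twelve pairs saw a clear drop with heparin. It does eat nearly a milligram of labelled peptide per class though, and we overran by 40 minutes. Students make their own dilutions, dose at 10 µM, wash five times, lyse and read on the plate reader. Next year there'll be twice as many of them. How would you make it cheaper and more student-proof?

I'd move it to 96-well plates and hand out ready-made dosing solutions. That saves peptide and removes student dilutions, a likely source of both errors and delay. Nine out of twelve is a decent result, so I'd keep the underlying experiment.

Give each pair twelve wells of cells, with triplicates of medium alone, heparin alone, peptide, and peptide plus heparin. At 50 µL per well and 10 µM, 24 pairs need 72 nmol, or about 110 nmol with spare. For a 2.5 kDa peptide, that is under 0.3 mg for the doubled class. Try 5 µM beforehand, and adopt it if the signal stays at least five times background with a clear heparin effect. If the small wells read too weakly, use 48-well plates at 100 to 150 µL.

Supply colour-coded, low-binding tubes matching a printed plate map, with heparin already added at your current dose. Make them that morning from frozen stock aliquots. If dilution is a learning objective, students can practise with food dye during the incubation.

In the same trial, compare three washes with five. Three of 150 to 200 µL will probably do if the wells are emptied properly. Provide multichannel pipettes and demonstrate pipetting gently against the wall, because lost cells look just like inhibited uptake. Poly-D-lysine helps with loosely attached cells, and a quick microscope check before lysis catches bare wells. Use black, clear-bottomed plates so students can lyse and read without a transfer.

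With twice the students, the reader could become your bottleneck. Save the protocol with a fixed gain, have a demonstrator run it, and stagger starts in three waves ten minutes apart. Ask someone unfamiliar with the practical to rehearse it, then allow students half as long again. Finally, keep one demonstrator plate as a backup and pool the class results as percentages of each pair's peptide-only signal, so everyone has something to analyse.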